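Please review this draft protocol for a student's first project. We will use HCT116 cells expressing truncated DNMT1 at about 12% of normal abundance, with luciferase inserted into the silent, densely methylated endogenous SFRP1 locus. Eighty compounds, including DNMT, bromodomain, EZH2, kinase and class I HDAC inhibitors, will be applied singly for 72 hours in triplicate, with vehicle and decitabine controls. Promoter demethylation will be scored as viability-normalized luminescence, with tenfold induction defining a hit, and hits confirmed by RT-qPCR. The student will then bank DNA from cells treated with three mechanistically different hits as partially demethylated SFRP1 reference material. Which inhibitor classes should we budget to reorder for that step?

Let's work back from the bank, which needs DNA that has actually lost methylation. Luciferase reports expression, so it stands in for demethylation only if the promoter cannot fire while methylated. That is a reasonable approximation in ordinary HCT116, where densely methylated genes such as SFRP1 respond to decitabine but barely respond to HDAC inhibition alone.

Our cells, however, have only about 12% of normal DNMT1, and it is truncated. The locus is still methylated and silent, but we cannot assume that its repression is equally secure. Lowering DNMT1 activity sensitizes silenced genes to chromatin drugs, so each single agent here is effectively part of a combination. Class I HDAC inhibitors could plausibly clear tenfold over a nearly dark baseline with methylation unchanged. EZH2 inhibitors might too, although 72 hours is short for them. Bromodomain inhibitors more often suppress transcription, and any kinase hits would depend on the compound.

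Would our checks catch this? Viability normalization handles cell loss, and RT-qPCR exposes luciferase stabilization, but real transcription from a methylated promoter passes both. Decitabine shows that demethylation can produce light without showing that all light comes from demethylation. Indirect loss of methylation is possible with maintenance already weakened, but nothing in the draft measures it. Worse, requiring three different mechanisms steers the student toward the hits least likely to be demethylated. Purification then strips away the histone changes, leaving DNA that may be indistinguishable from vehicle.

There is therefore a substantial risk of banking mislabelled reference material. We should budget to reorder only DNMT inhibitors, ideally a nucleoside analogue and a non-nucleoside DNMT1 inhibitor if the library has both, and drop the three-mechanism requirement. We should score the screen as SFRP1 reactivation and bank a preparation only after targeted bisulfite sequencing shows methylation loss relative to vehicle-treated cells of this same line.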